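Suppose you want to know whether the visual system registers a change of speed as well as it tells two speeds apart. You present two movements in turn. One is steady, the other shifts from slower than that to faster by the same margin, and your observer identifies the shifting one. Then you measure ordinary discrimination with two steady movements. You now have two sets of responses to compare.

You will be tempted to quote the size of the shift. But imagine I close my eyes until the last part of each movement. I can still answer, because one ends faster, and my evidence is half your shift. So calculate end speed minus standard speed, divided by standard speed. Compare that with the ordinary Weber fraction at equal accuracy. Quote the whole shift, and an observer with no deficit looks about 1.4 to 2 times worse, depending on strategy. Divide by the slow starting speed, and you enlarge that false deficit.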